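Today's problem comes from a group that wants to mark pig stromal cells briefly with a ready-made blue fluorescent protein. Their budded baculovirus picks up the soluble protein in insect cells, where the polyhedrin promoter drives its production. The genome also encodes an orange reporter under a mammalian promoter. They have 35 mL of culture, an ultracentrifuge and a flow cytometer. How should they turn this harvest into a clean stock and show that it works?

A baculovirus can lose its soluble cargo and still deliver its genome. That is why the customary finish, filtering the concentrate, is so misleading: protein delivery can fall severely while titre scarcely changes. Damage to the loose envelope is the likely cause, though it remains unproven. The rule is to filter while the virus is dilute and never as a routine final step.

Begin by removing cells at 4,000 × g for 10 minutes. Send the supernatant through 0.45 µm PVDF, and work aseptically from that moment. Collect the virus in sterile tubes at 80,000 × g for 90 minutes. Gently suspend it in 1 mL of ice-cold sterile PBS, pH 7.4, and aliquot it directly. Even if you forgot the earlier filter, leave the concentrate unfiltered. Culture a sample, and start again if it is contaminated.

Aliquots keep for up to two weeks at 4 °C. For longer storage, freeze them at −80 °C with 5% glycerol and retest delivery on thawing.

Now measure both activities. Spin serial dilutions onto HEK293T cells at 600 × g for 30 minutes. Read blue on the cytometer at its peak, 4–8 hours, and orange in parallel wells at 24 hours. The titre in transducing units per mL is 0.1 × N/V, where N is the cell number and V is the stock volume in mL that turns 10% orange. Check blue delivery in the pig cells too. To establish packaging, look for blue protein travelling with virions on a 20–60% sucrose gradient.

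Finally, test every proposed extra step on half of a stock, keeping the other half as a control. Give cells equal, non-saturating transducing doses. Less blue with the same orange means lost cargo. Brightness in the tube cannot tell you this, because spilled protein remains fluorescent.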